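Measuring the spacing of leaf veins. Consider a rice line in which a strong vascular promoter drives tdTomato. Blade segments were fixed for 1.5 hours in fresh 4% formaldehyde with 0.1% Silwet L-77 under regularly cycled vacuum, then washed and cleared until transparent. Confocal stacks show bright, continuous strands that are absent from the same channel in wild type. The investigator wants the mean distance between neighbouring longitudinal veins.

These stacks can be measured as they stand. Fluorescence is lost in ClearSee when fixation falls short of what a particular protein needs. In rice blades, that concern applies to mClover3 unless the surface is scraped and the tissue fixed for three hours, and to mNeonGreen even after scraping or overnight fixation. The reporter here is tdTomato. Like mTurquoise2 and mKOκ, it is adequately preserved by the 1.5 hours of vacuum fixation already given, so there is no reason to scrape new leaves or fix for longer.

Proceed with the ordinary analysis. Confirm the pixel calibration, set the background level from the wild-type images, and make a maximum-intensity projection through the depth containing the veins. Draw a line perpendicular to the strands and mark the centre of each one that it crosses. For n veins, the mean spacing is the distance from the first centre to the last divided by (n − 1). Repeat at comparable positions on each blade, average within each plant, and report the variation among plants.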